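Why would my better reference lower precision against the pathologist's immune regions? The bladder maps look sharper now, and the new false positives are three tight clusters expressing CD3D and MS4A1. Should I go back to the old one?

Keep the new reference for now. Tight clusters expressing both CD3D and MS4A1 are probably real lymphoid aggregates, possibly tertiary lymphoid structures, which are well recognized in bladder. Hand-drawn outlines can omit even dense infiltrates, so a reference that detects them better can lose precision.

The quickest check is to look at the H&E under those spots for dense small lymphocytes. Confirm in the raw counts that CD3E, CD79A and PTPRC are there too. CXCL13, CCL19 and CR2 would support organized lymphoid structures, though their absence wouldn't rule out a simple aggregate. If there are matching outlines just beside the clusters, check registration instead.

Ask whether small aggregates were meant to be included. Then shuffle spot-sized crops of both references' false positives with as many random spots and some annotated positives. Have a pathologist, ideally a second one, grade infiltration as low, middle or high, blind to the groups and your maps. Grades above the random spots and resembling the annotated ones point to omissions. If the H&E is equivocal, CD3 and CD20 staining on a neighboring section is the best tiebreaker.

Report precision and recall for both references against the original annotations. Relabel only reviewed spots, deciding beforehand which grade counts as positive, and give revised scores separately, since your predictions prompted the review. I'd only reconsider the reference if those areas show no lymphocytes and the marker signal is just a few stray counts or spillover from a neighboring infiltrate.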